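When non-replicating HIV particles, opened with a little of the peptide melittin, make DNA without the capsid stabiliser IP6, a hasty reader decides that IP6 hardly matters. Yet at higher melittin doses it is needed. Possibly, leftover membrane holds the gently opened cores together.

Similarly, Arabidopsis mutants that pass RNA poorly between cells can still bleach around veins making a silencing RNA, probably because sap and less affected channels deliver it. In both cases, a second means to the same end seems to conceal the loss of the first.

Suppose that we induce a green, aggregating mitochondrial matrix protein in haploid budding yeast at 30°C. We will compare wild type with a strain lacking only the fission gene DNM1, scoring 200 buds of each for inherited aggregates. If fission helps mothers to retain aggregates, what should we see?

Like DNA yield or bleaching, this score records an ending without its history, so any substitute for the missing process will make it look minor. The substitute here is a particular fact of yeast biology. Without fission, continued fusion builds mitochondrial nets, which concentrate aggregates and support retention much as the membrane may support the core. Expect mutant buds to inherit no more than wild type, and possibly less, wrongly suggesting that fission is useless or harmful.

Because the deletion itself creates the nets, the remedy is genetic. Delete DNM1 and then FZO1, removing fusion too and keeping mitochondria tubular. In dnm1Δ fzo1Δ, expect slower clustering and more inheritance. Add dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous, to probe residual clustering through the matrix. It should give the most inheritance. Keep dnm1Δ only as a morphology control.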